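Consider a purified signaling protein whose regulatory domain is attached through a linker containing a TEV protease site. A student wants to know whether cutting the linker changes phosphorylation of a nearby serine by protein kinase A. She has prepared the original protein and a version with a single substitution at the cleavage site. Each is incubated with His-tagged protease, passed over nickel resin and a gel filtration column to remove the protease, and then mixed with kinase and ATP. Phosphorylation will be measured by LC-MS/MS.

The protease and the kinase are separate enzymes, and the protease is gone before phosphorylation begins. The point mutant is therefore a suitable control.

Such mutants can mislead when one enzyme performs both reactions. O-GlcNAc transferase, for example, cuts and glycosylates HCF-1. Replacing the cleavage-site glutamate tightens its binding and lowers nearby glycosylation, probably by holding the enzyme on a site it cannot cut. That system calls for a docking mutant, confirmed by deleting the site. Here the kinase does not dock at the protease site, and no protease remains to occupy it, so the ordinary comparison can proceed.

1. Prepare protease-treated and mock-treated samples of both proteins, and purify them identically.

2. Confirm on a gel that only the treated original protein is cut, and that cutting is essentially complete.

3. Match the molar substrate concentrations, add equal amounts of kinase and ATP, and sample at several times. Include early points, because a plateau can conceal different rates.

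4. Digest the samples and choose a peptide that contains the serine but spans neither the cut nor the substitution.

5. Divide the phosphorylated peptide's signal by the sum of its phosphorylated and unmodified signals. The forms may ionize differently, so treat this fraction as a comparative measure.

6. Repeat with independent reactions, and judge differences against their scatter.

If protease treatment changes phosphorylation of the original protein while leaving that of the mutant unchanged, attribute the change to cleavage. The mock-treated pair shows whether the substitution has any effect of its own. If all four time courses agree, cutting has no detectable effect under these conditions. The two proteins already in hand are enough to answer the question.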